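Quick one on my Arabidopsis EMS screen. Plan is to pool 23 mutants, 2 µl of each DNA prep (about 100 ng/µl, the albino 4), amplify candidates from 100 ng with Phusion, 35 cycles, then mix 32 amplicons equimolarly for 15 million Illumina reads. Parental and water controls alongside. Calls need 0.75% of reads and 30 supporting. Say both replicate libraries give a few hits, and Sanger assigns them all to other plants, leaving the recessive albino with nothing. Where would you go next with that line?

Before reading anything into that blank, check how much of the pool the albino supplies. I take your figure to mean 4 ng/µl. Equal volumes then give 8 ng of albino DNA against about 4,400 ng from the other 22 plants, or 0.18% of the pool. A homozygous mutation unique to that line would appear in about 0.18% of reads, roughly fourfold below your 0.75% cutoff. If the prep came from a heterozygous carrier, it would be 0.09%.

Nothing downstream restores that share. PCR roughly preserves allele proportions, and equimolar mixing balances amplicons, not plants. Both libraries would miss the allele for the same reason, while the controls would look clean. The other plants' mutations would appear at about 2.3% or 4.5%, so their Sanger confirmation says nothing about sensitivity for the albino. Your concentration estimate would have to be about fourfold too low just to bring a homozygous allele to the threshold.

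Lowering the cutoff is a poor rescue, because 0.18% is close to the sequencing error background at many sites. You could inspect the existing reads for G→A or C→T changes enriched over the parental control in both libraries, but those would only be leads.

I would treat the line as untested, with all its candidates still open, and screen it again before moving to mapping. Amplify the candidates from albino DNA alone, where a few nanograms per reaction is ample, and either Sanger sequence the strongest candidates or run all 32 amplicons as a separately indexed library. A homozygous change should then appear in nearly every read. Alternatively, extract more DNA from albino siblings and repool by equal mass, which gives about 4.3%. Check any hit for cosegregation with the phenotype. Only if that screen is negative, with good coverage, would I move to mapping by sequencing of bulked albino F2 seedlings.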